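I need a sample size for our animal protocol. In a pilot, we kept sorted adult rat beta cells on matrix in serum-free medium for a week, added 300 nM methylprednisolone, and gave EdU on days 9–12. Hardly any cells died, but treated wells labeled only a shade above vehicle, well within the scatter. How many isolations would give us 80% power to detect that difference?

Please do not base the calculation on that difference. You first dosed on day 7, and these cells can lose their proliferative response to glucocorticoids by day 6 even when hardly any die. More isolations or longer labeling would not restore it. Describe the pilot as inconclusive because of its late start.

Run a small replacement pilot, splitting each preparation between two schedules. Treat one set on days 1–6 with EdU on days 3–6, and the other on days 7–12 with EdU on days 9–12. Give each its own vehicle wells and renew medium and compound every three days. A response confined to the early set confirms a timing effect, which is worth checking because evidence for the window is thin.

If the main experiment must end on day 12, also include wells treated on days 1–12 and labeled on days 9–12, with matching vehicle. Continuous exposure keeps recruiting cells that long. Use the standard deviation of those treated-minus-vehicle differences across preparations, together with the smallest effect you care about, in a paired power calculation.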